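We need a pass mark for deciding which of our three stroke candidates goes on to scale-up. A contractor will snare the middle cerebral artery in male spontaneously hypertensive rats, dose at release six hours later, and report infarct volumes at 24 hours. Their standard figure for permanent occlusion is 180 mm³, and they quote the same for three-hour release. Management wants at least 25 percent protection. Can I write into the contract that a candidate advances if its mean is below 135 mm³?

That cutoff could discard a working drug. Despite the early plateau, reopening at six hours can push infarcts to around 1.5 times the permanent volume. Your untreated baseline might therefore be 270 mm³, and 25 percent protection would leave about 200 mm³.

Set the pass mark at 0.75 times the mean of a concurrent vehicle group released at six hours, and require a confidence interval for the effect. Keep a permanent arm too. Findings on late reflow conflict across laboratories, so have the contractor pilot both controls before you fix group sizes.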